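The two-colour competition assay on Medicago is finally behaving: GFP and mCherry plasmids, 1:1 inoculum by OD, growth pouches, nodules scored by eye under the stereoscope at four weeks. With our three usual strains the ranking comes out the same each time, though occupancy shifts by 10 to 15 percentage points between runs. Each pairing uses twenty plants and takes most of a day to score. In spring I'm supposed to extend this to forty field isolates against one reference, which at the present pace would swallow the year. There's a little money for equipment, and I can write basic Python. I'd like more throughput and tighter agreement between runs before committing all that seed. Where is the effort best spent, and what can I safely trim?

Spend the effort on inoculum ratios, marker checks and imaging, and trim replication. A stable ranking with that much drift is good enough for screening.

- Grow cultures to the same phase, plate every mix and correct occupancy for the actual input, since cells per OD vary between isolates.
- Check plasmid retention in each isolate, since some wild rhizobia lose even par-stabilised vectors and then look uncompetitive. Patch 100 colonies after 20 generations without antibiotic, and check singly inoculated plants for dark or patchy nodules at four weeks. Record dark nodules separately, and use mini-Tn7 or PCR typing where loss appears.
- Buy a camera, LEDs and filters to photograph whole pouches at fixed settings. Count with ilastik or scikit-image, validated against a few hundred hand-scored nodules.
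- Screen six to eight plants per isolate, split across two runs, with a familiar pairing in every batch. Analyse by plant.

Save twenty plants and colour swaps for the best five to eight isolates.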